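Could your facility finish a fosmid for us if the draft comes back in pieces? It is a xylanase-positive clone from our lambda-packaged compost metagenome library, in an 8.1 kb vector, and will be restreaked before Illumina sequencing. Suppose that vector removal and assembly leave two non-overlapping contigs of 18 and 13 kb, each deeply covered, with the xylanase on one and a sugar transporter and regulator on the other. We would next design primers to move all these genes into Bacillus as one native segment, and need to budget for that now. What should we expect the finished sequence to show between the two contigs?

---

Finishing should be feasible, but I would first ask why such a small, deeply covered molecule would break at all. Two clones sharing a colony is unlikely after restreaking. Nor would either contig make a plausible fosmid alone, since adding the vector gives only about 26 or 21 kb, while lambda packages roughly 38 to 52 kb. They probably belong to one molecule.

The usual reading is a single insert interrupted by a repeat or a poorly sequenced stretch. That gives 39.1 kb plus the gap, which is packageable, though near the lower limit. It remains possible, but deep coverage makes a simple sampling gap less attractive. Two unrelated fragments ligated directly together would not explain the break either, because reads would cross their junction.

That leaves the vector removal, which treats every vector read as coming from one backbone. If two short fragments were ligated with a vector copy between them, the circle would carry two backbones and total 47.2 kb, close to lambda's own length. The internal cos site could escape cutting because the head would be too empty on reaching it. Removing vector would then leave exactly two well covered contigs with no overlap. Stringent size selection would make this less likely, although short fragments can slip through.

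You can distinguish these readings in the untrimmed reads. Two backbones predict vector junctions at all four contig ends and about twice the insert's depth over the vector. A single insert predicts only two such junctions and similar depth.

My expectation, somewhat better than even, is that you will find a second 8.1 kb vector copy between two unrelated fragments, possibly from different organisms. Check those junctions before ordering primers, and budget for one long-read run to finish the clone. For Bacillus, cost the xylanase as a separate construct, since the transporter and regulator may never have been its neighbours.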